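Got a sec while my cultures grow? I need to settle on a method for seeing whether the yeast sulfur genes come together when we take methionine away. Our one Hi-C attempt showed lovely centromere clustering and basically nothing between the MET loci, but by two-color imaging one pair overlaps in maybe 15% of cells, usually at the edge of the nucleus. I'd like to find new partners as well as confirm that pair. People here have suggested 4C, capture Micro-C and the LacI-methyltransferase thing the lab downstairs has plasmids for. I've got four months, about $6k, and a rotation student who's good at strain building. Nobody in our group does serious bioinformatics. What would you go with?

I'd go with the LacI-methyltransferase method, read out by MeDIP-seq. It marks nearby DNA in living cells without needing ligation, and the method, called MTAC, can detect MET gene clustering near nuclear pores. It also suits your student, and the analysis resembles ordinary ChIP-seq.

1. Spend six weeks building a viewpoint strain for each member of your pair, plus an enzyme-only control. Your pair may be at pores, so to find new partners, try placing each array about 7 to 9 kb from the nearest pore attachment site (check Mlp1 ChIP peaks on both sides). That spacing is a rough guide, but arrays within about 3 kb tend to catch only the closest partners, probably because tethering limits their motion. Keep the arrays clear of promoters and avoid strains expressing LacI-GFP, which competes for binding. Check array length by Southern blot, confirm normal MET induction, and freeze stocks immediately. Use a methionine prototroph, so beware of BY4741, which lacks MET15.
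2. Take two weeks to pilot by MeDIP-qPCR, starting with one to two hours of enzyme induction. Check that the borrowed construct isn't driven by a methionine-regulated promoter. You want strong flanking enrichment before paying for sequencing, and can test the known partner at the same time.
3. In month three, sequence all three strains with and without methionine, in triplicate. Eighteen libraries at 10 to 20 million reads should cost roughly $3,000 to $4,500, but get a quote.
4. Use the last month for analysis and imaging one or two new partners. Bowtie2, featureCounts over nucleosome-depleted regions, and DESeq2 all run in Galaxy. Compare each viewpoint with the control in the same medium, and look for your pair finding each other in both directions.

I'd skip 4C because it relies on the same ligation chemistry as your Hi-C, and loci sharing a pore may be too far apart to ligate. Capture Micro-C is better for fine resolution across many viewpoints, but shares that risk and would stretch both your budget and your analysis skills.

If the pilot shows no local enrichment by week eight, switch to two-color imaging of candidate MET pairs, scoring a few hundred cells per condition against an unrelated peripheral locus.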